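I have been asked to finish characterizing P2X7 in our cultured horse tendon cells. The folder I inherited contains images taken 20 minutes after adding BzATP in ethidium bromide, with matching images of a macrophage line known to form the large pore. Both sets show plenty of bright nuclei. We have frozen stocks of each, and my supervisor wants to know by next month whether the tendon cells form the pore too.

What do these images actually tell me? They show that a small cation got in. The canonical pore passes cations up to roughly 900 Da, but ethidium can also enter cells with more restricted permeability. My tendon cells could match the macrophage count and still shut out anything bigger. I need a larger dye, and I need movies, since a final image hides a late start.

I will run ethidium bromide (394 Da) and TO-PRO-3 (671 Da, both as salts) in parallel wells of both cell types. Each gets vehicle, BzATP, or BzATP plus a selective P2X7 antagonist. To confirm activation, I will look for a calcium response that needs extracellular calcium and shrinks with the antagonist.

I will image every few seconds for at least 20 minutes at 37°C with controlled pH, using excitation/emission of 543/605 nm for ethidium and 633/661 nm for TO-PRO-3. Each dye's threshold will be its vehicle mean plus three standard deviations. Shedding cells can stain anyway, so I will drop them before comparing percentage positive and time to first uptake. I will also note blebbing, then check caspase-3 and viability at about 20 hours.

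If both dyes enter and the antagonist suppresses them, I have support for the pore. If only the macrophages admit TO-PRO-3, I will try longer or stronger stimulation in case entry is slow. Continued exclusion means reporting ethidium permeability without detectable large-pore formation under these conditions. If the macrophages exclude it too, my assay needs fixing.

Should the dyes disagree, I will repeat in differentiated cultures and look for truncated receptors, using splice-junction PCR and an antibody that does not require the C-terminus. That lead is only a correlation from one epithelial line. I also cannot claim an entry route for ethidium, or an exact size cutoff from dyes that differ in charge.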